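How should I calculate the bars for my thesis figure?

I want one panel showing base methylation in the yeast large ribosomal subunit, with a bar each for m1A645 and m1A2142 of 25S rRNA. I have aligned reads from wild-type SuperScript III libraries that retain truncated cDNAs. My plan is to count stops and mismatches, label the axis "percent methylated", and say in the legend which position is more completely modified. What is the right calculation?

Best answer: Those counts support an axis labelled "stop-and-mismatch signal". Your two positions are equally methylated, yet with SuperScript III the signal roughly matches the methylated fraction at 645 and falls far below it at 2142. Your planned legend could describe a difference that does not exist.

1. At each site, count the cDNAs that stop at the m1A, S, and all reads that continue through it, R.
2. Among the continuing reads, count those with a mismatch at the site, M.
3. Plot (S + M)/(S + R), the share of arriving reads that stop or mismatch.
4. Describe each bar as a plausible lower bound on the methylated fraction, and call the shorter one a weaker signal. Similar neighbouring bases do not justify saying more.

If your chapter depends on a difference between the sites, continue as follows.

5. Purify 25S rRNA from each single methyltransferase knockout. Each site has its own enzyme, so each preparation retains just one m1A. This is essential because digestion erases position.
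6. Digest part of each preparation to nucleosides and measure m1A per 25S molecule by liquid chromatography–mass spectrometry (LC-MS), with an isotope-labelled standard.
7. Sequence the same preparations and compare their signal ratio with their LC-MS ratio. Disagreement beyond measurement error shows unequal detection.

Follow-up: Is this sure to work? Could a synthetic standard curve give me true percentages instead?

Reply: You can rely on the ratio comparison to test for unequal detection in those preparations, within your measurement error. The lower bound is a sensible starting assumption rather than a guarantee. A curve gives semi-quantitative estimates for its own short synthetic template, but its transfer to native RNA is not established, even with a matching sequence. Draw the panel as signal, and reserve "percent methylated" for values you measure independently.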